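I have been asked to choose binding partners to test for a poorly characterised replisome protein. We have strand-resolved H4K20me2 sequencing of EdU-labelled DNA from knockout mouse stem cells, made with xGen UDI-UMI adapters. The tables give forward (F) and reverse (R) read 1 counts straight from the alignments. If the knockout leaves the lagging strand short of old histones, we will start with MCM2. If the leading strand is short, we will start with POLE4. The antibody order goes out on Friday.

My choice hangs entirely on a sign. With these adapters, SCAR-seq reportedly reads the complement of the nascent strand, so the familiar (F − R)/(F + R) could send me after the wrong partner. Nothing has swapped these counts yet, so I will use **(R − F)/(R + F)**. Positive values right of initiation zones will then mean the lagging strand is relatively depleted.

The evidence for this reversal is thin. Before ordering, I want MCM2-2A H4K20me2 data from the same adapters and pipeline. That control must favour the leading strand, or my orientation is backwards.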